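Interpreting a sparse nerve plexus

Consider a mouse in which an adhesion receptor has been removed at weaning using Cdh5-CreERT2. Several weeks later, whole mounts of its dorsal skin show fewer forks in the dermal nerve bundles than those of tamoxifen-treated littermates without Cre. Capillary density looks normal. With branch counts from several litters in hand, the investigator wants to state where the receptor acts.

Most investigators would begin by confirming deletion in purified endothelium and then call the effect vascular. That overlooks the perineurium, the sheath of the nerve bundle, which also makes VE-cadherin and undergoes recombination. Receptor loss in this sheath can alter branching, although the evidence is limited and each gene needs testing.

Repeat the deletion with Krt19-CreERT, which targets perineurium but not skin vessels, and score reporter-labeled nerves. A matching defect favors the sheath, whereas its absence may reflect patchy recombination. Crediting endothelium takes a driver that demonstrably spares perineurium. Until then, assign the requirement to Cdh5-expressing cells.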